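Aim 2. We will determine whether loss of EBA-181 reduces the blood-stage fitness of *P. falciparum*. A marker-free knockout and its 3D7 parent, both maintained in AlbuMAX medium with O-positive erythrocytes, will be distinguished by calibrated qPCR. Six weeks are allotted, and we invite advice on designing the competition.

Review. The aim treats fitness as a property of the line alone, although it will be measured in particular surroundings. Changing those can widen, close or reverse the gap between competitors. If you simply carry over your maintenance medium, you may see a near tie and wrongly declare the ligand unimportant. That is only a possibility for EBA-181, but there is good reason to check.

The cost of an invasion-ligand knockout can depend heavily on the supplement. For EBA-140, a marginal cost in AlbuMAX can be some ninefold greater in human serum, by an unknown mechanism. Please run simultaneous arms in 0.5% AlbuMAX II and 10% non-immune, blood-group-compatible serum, sharing one base and one erythrocyte supply. Adapt each line separately to each medium for two cycles, mix synchronized rings equally in replicate wells, and sample at mixing and through seven cycles. Report both selection coefficients and test the cycle-by-medium interaction.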